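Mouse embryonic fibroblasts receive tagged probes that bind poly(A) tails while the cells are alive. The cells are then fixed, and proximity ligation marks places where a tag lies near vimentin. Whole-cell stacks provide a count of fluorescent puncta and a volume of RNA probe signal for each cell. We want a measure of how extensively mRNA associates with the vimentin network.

The customary choice is paraformaldehyde, justified by RNA retention and good staining, but neither shows that contacts are detected efficiently.

Let V be probe volume, c the contacts per unit volume, and e the fraction that become puncta. Ignoring background, the count is N ≈ e × c × V, so N/V ≈ e × c. Ordinary staining does not measure e, which requires paired antibody binding, ligation and amplification. Sister cultures start with the same c, so comparing their N/V reveals which preparation reports more contacts, while V checks RNA retention.

Because hybridization precedes fixation, we can select the fixative that favors detection at the protein. For vimentin, use methanol for 10 minutes and then acetone for 2, usually at −20 °C. This leaves V similar and raises N/V above that from 1% paraformaldehyde in either PBS or cytoskeletal buffer.

The cause is unproven and its generality uncertain, so compare about 30 cells per fixative and replicate. Background also adds to N, so require near-zero signal with untagged probes and after depolymerization with 6 mM acrylamide for 4 hours. Since e remains unknown, report N/V as a relative measure.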